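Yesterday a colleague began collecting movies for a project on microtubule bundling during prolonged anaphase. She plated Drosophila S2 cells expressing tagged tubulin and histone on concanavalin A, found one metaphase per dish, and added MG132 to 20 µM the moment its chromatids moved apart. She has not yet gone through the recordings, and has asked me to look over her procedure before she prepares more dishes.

MG132 needs roughly 30–60 minutes to take hold in S2 cells, so these movies probably show ordinary mitotic exit. Her timing belongs to human U2OS and RPE1 cells, which can be treated at onset or just before. She should instead log many metaphase positions, add the same dose without waiting, and image them all at five-minute intervals. The cells to retain are those beginning anaphase about 30–60 minutes into treatment, while stragglers will probably stall in metaphase. Evidence for that range is slim, so she should confirm that retained cells stay condensed long after controls reform nuclei.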